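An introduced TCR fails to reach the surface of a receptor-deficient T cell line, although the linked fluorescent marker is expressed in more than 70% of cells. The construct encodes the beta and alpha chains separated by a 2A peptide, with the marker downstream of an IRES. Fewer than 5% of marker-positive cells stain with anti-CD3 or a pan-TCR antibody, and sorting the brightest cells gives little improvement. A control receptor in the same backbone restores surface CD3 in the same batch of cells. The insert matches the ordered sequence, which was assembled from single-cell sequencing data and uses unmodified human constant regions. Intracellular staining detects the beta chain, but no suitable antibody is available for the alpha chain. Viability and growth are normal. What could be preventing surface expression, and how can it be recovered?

The likeliest problem is the alpha chain, either incorrectly assembled or not the true partner of this beta. Unpaired beta stays in the endoplasmic reticulum, so it still stains intracellularly. The control clears the cells and backbone, but matching the order does not prove that the design was right.

- The alpha may be wrong or defective. T cells often carry two alpha transcripts, and doublets or ambient RNA can create false pairs. Revisit the contigs and test any second productive alpha. Translate the whole cassette and compare it with IMGT references, checking for a functional V gene, both leaders, conserved cysteines, an in-frame J to C junction and complete constant regions.
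- The pair may be genuine but assemble poorly, which is common with unmodified human constant regions. Use codon-optimised murine constant regions with the extra interchain disulfide, adding hydrophobic alpha transmembrane substitutions if needed. Stain with anti-CD3 or anti-mouse TCR beta (H57-597), since human pan-TCR antibodies will no longer be suitable.
- The alpha may not be produced or released properly. A stop codon after beta or a frameshift around the 2A would leave both beta and the IRES marker intact. If the frame is correct, blot for beta or 2A to look for an uncleaved fusion, and use a furin site, short spacer and P2A if you find one.

Check the sequences first, since that takes an afternoon. Then add the original alpha on a separate vector to the existing cells, and in parallel pair each chain with its partner from the control receptor. Rescue by the separate alpha implicates the cassette. If only the hybrid containing the suspect alpha fails, that chain is probably defective. If both hybrids express, suspect poor or incorrect pairing.

I would order the murinised version at the same time, including any alternative alpha. If neither works, try supplying extra CD3 subunits or recover the pair again from the original material. Confirm antigen recognition after any rescue, because incorrect pairs can also reach the surface.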